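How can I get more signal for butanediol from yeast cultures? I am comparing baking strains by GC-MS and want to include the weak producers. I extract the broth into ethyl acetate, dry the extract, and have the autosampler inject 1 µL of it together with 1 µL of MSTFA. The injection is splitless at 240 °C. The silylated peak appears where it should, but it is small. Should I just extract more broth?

**Best answer:** Try cooling the inlet first. MSTFA boils around 130 °C and probably leaves your liner before it finishes reacting. Run about four injections each at 70, 100, 130, 160 and 240 °C, and choose by raw area and precision. Chloropropanols tend to do best near 100 °C, though still at under half their full response. If your inlet is programmable, ramping from 60 to 250 °C at 2 °C/s with 120 seconds splitless can recover more. Experience varies between labs, and butanediol may behave differently, so let your scan decide.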